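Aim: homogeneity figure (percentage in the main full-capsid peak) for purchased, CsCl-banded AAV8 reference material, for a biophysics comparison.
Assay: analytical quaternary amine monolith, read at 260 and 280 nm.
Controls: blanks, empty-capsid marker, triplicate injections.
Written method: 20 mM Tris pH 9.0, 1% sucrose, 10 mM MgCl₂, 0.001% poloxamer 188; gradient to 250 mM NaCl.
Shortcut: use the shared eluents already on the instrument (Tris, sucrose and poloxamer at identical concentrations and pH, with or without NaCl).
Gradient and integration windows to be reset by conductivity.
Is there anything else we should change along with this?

The shared eluents match the written method in Tris, pH, sucrose and poloxamer, but they lack its 10 mM MgCl₂. Resetting the gradient by conductivity would compensate if that salt only contributed ionic strength. That way of transferring a method works when the ions act mainly as general competitors and the analyte's surface stays the same. Magnesium, however, is divalent and can interact with capsids, changing how different particle populations bind to a quaternary amine surface. Removing it can alter the spacing and shape of peaks as well as their position, and extra NaCl cannot be assumed to restore them.

This matters because the result is the percentage within one peak. CsCl banding should have removed most empty capsids, but it selects by density, so the remaining particles can still differ in surface charge or conformation. Without magnesium, those populations might merge into the main peak or separate from it differently. The homogeneity figure could then move in either direction with no change in the purchased material, and the biophysics comparison would inherit that difference.

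The controls would not reliably expose this. Blanks reveal background and carryover, while triplicates can agree closely on an altered profile. The empty marker locates empty capsids but says little about resolution among genome-containing ones, which may also have almost identical 260/280 ratios. Adsorptive loss and exposure to pH 9 give no separate reason for changes, since the surfactant and pH are those of the written method.

Showing that the two buffer systems are equivalent would cost more time and reference material than supplying the missing salt. Draw off portions of the shared eluents, add MgCl₂ to 10 mM in both, and run the written gradient to 250 mM NaCl.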